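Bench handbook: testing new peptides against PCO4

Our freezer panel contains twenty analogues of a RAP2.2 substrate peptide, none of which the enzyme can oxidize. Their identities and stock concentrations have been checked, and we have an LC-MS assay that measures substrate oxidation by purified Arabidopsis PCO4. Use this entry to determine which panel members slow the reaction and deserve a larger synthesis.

The customary screen preincubates enzyme with candidate to catch slow binders, but unreactive mimics can thereby make PCO4 several times faster. An inhibitor may then score as an activator. Vehicle controls never see the mimic and cannot cancel this effect.

1. Make two double-strength mixes at pH 8, allowing a single addition to start the reaction. One contains 0.2 µM enzyme, 40 µM Fe(II) and 2 mM ascorbate. The other contains 40 µM substrate and 10 mM TCEP.
2. **For the primary screen, include 400 µM candidate in the substrate mix.** This matters most, because the enzyme then meets both peptides at once.
3. In separate wells, include the candidate in the enzyme mix instead, to measure what preincubation does.
4. Give both arrangements vehicle and unrelated-peptide controls, since even unrelated peptides can lift rates modestly.
5. Hold the mixes apart for six minutes at 25 °C, then combine equal volumes. Avoid anaerobic premixing of enzyme and real substrate, which can also raise activity.
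6. Quench samples in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Fit each condition's own linear range, because faster wells exhaust substrate earlier.
7. Calculate R = candidate rate / vehicle rate within each arrangement. Accept hits when simultaneous addition gives R below one by more than control scatter, and confirm by dose-response in that order. Some enhancement can remain, so R near one does not exclude binding.
8. Compare the arrangements. A higher R after preincubation suggests priming into a more active state, while a lower one suggests slow inhibition.
9. Judge enhancement against the unrelated peptide, and compare absolute rates with freshly diluted enzyme. Protection from activity loss during the wait also raises R.

This advice rests on one purified enzyme and mimics of one substrate, so check both orders on a few candidates when changing either.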